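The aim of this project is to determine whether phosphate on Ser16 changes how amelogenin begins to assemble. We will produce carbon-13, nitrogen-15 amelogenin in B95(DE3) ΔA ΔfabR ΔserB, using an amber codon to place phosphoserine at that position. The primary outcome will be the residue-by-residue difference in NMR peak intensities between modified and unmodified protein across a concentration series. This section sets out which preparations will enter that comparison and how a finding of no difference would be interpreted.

Eligibility will rest on phosphorylated fraction, and yield will serve only to plan sample volumes. In this host, which lacks release factor 1, high-density labelling produces good amounts of full-length protein that is mostly unphosphorylated. Admitting such material would push every measured difference towards zero and could make an important phosphate appear irrelevant.

All batches will therefore be grown warm and at low density, which gives amelogenin roughly 80–90% phosphorylation or better. About 10 colonies will be shaken overnight at 37°C in 25 mL of ZY non-inducing medium with selective antibiotics. We will transfer 1 mL into 100 mL of labelled Celtone in a 500 mL baffled flask, at 37°C and 200 rpm. Cultures will receive 0.11 mM IPTG at an OD600 of about 0.8 and be harvested about 4 hours later.

Each purified batch will run beside unmodified amelogenin on a Phos-tag gel, and we will calculate shifted intensity divided by total intensity. Batches reaching our chosen threshold of 80% will enter the analysis, and any null result will be reported with that fraction.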